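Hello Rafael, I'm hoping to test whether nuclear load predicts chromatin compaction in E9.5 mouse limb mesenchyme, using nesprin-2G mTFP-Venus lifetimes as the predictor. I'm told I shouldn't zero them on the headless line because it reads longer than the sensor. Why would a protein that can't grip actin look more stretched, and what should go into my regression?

The order really is reversed there, and relaxation shortens the sensor further, but the reason is unresolved. Module position or stray attachments might keep the headless spring partly extended. Alternatively, orientation or clustering might boost full-length FRET, and clustering changes could then imitate tension changes.

Either way, image both lines alongside donor-only embryos, compare means and confirm matching localisation. Include vehicle and 5 µM Y-27632 for 1 h in roller culture, expecting only the sensor to shorten. Then regress compaction on sensor lifetime centred on its own vehicle mean, and label that axis relative tension.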